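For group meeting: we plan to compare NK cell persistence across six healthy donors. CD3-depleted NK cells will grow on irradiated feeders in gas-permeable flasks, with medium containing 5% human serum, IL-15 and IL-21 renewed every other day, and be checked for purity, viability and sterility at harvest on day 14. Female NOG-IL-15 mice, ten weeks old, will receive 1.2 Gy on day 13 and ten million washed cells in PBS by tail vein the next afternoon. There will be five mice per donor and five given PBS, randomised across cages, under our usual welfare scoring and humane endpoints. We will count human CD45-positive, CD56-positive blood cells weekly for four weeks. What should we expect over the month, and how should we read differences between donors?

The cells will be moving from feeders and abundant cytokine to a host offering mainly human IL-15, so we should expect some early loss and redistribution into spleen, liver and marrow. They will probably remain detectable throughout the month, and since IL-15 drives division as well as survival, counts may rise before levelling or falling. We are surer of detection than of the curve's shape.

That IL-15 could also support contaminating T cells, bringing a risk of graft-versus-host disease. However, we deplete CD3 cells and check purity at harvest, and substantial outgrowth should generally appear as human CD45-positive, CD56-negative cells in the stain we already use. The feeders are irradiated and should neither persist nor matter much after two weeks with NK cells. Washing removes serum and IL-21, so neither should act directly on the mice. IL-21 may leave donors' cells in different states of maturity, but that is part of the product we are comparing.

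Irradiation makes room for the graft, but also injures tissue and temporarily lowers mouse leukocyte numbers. The PBS group will show that injury alone, but will every donor's mice stay in the study once activated cells are added? If some preparations cause illness, we would be comparing selected survivors. The actual response cannot be worked out beforehand and has been measured in only a few experiments. Cells kept in cytokines until harvest can cause weight loss within a day or two, severe for certain donors and aggravated by irradiation. Interferon-gamma is a suspected cause. Withdrawing all cytokines for the final two to four days tends to prevent it while preserving engraftment, although findings differ between laboratories.

We will therefore give all six cultures cytokine-free medium from day 12. To check this locally, we will run a small pilot of each donor against irradiated PBS mice, with daily weights, before committing the full groups. We then expect an early peak and detectable cells throughout the month. Consistent differences in log-count trajectories will mean different blood persistence among these preparations, provided no group has selectively lost animals.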